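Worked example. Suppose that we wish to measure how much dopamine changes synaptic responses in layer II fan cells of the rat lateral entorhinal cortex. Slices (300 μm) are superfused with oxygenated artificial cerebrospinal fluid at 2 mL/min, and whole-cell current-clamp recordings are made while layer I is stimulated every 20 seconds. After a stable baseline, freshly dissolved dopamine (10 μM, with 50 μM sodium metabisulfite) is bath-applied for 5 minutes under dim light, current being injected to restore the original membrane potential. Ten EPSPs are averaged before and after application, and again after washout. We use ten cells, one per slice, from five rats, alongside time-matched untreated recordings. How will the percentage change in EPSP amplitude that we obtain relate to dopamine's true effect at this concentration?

What I am measuring is a voltage that depends on glutamate release, postsynaptic receptors, driving force and input resistance. Restoring the membrane potential removes the driving-force change that a dopamine-induced shift would cause. Any change in input resistance remains, but that is part of dopamine's effect on the EPSP. So what would I see if dopamine did nothing?

I would see drift, which the time-matched recordings capture, plus any effect of metabisulfite, which they do not. At 50 μM, metabisulfite gives about 100 μM sulfite and bisulfite, which could in principle alter redox-sensitive channels or receptors. To mislead me, it would need to shift the EPSP by roughly 10% or more within five minutes. That seems unlikely. The acid load is trivial against roughly 25 mM bicarbonate, and even complete oxidation would consume only about 50 μM oxygen out of nearly 1 mM. Sulfite's reaction with protein disulfides should be slight at this dose and duration, and these EPSPs are carried mainly by AMPA receptors, which are less redox-sensitive than NMDA receptors. Adding metabisulfite to the control solution would be a cheap confirmation, but I would expect a flat response.

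I also wonder whether the cells really see 10 μM dopamine. Fresh solution, antioxidant and dim light should keep oxidation small. Five minutes delivers 10 mL, several volumes of a typical chamber, although penetration into the slice lags. Ten sweeps take over three minutes, so averaging during wash-in would dilute the effect, but averaging from the end of application largely avoids that.

I therefore expect the percentage change, set against the time-matched recordings, to be a fair estimate of dopamine's true effect for a five-minute application of 10 μM, with no material contribution from the antioxidant. Recovery on washout would further argue against drift.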